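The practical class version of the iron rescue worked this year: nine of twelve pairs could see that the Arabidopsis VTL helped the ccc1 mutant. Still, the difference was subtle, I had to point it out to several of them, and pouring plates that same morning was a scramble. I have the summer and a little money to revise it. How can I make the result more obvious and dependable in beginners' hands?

The biggest gain will probably come from finding the best iron concentration over the summer, then handing students materials you have already tested.

1. Try 2, 3, 4, 5 and 7 mM ferrous sulfate. Give the class the two concentrations with the clearest contrast, plus a plate without added iron.
2. Add a strong positive control, such as AtVIT1 or CCC1, beside the VTL, empty vector and wild type carrying empty vector. VTL rescue can be modest, so this shows students what to look for.
3. Supply cultures matched to an OD600 of 0.5. With a GAL promoter, induce for four to six hours beforehand and use galactose plates without glucose.
4. Have students spot 5 µl of fivefold dilutions over a printed grid, mixing at each step and letting spots dry before moving the plates.
5. Bottle the agar base ahead, then melt it, add fresh iron at 55 °C and pour the day before. Test plates refrigerated for three and seven days too, as you may be able to pour earlier.
6. Code the strains and ask students to record the last dilution that grows, so they find the difference themselves.

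If your mutant is in BY4741, a background that can mask rescue by some VTLs, request DY150 ccc1 (a W303 derivative) and its parent. It may not help your VTL, so compare the backgrounds over the summer and switch only if the contrast improves.

Spend the money on the control plasmid and a rehearsal with a novice, using the real class timetable. Photograph those plates as a backup for any pair whose spots fail.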